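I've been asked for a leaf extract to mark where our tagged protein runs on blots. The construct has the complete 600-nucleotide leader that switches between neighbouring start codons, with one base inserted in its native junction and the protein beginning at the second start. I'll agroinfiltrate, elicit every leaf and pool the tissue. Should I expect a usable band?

The usual worry is that a trimmed leader won't switch, but ours is complete.

What catches my eye is a single base serving as an off switch, since small disabling changes tend to leave activity behind. This junction does express at rest, probably because ribosomes slip past the first start. Quieting it takes both a strong Kozak context there and about 15 nucleotides of spacer, on top of the frameshift.

But leak misleads only when something relies on the resting state being empty. I have no resting sample and am making no claim about induction. Protein made early comes from the same start and runs at the same position. I expect a usable band, and I'll use the construct as it is.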